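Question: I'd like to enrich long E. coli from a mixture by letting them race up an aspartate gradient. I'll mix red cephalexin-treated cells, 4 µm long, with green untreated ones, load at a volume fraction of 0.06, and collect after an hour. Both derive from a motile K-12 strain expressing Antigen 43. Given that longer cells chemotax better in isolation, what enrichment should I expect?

Best answer: You're predicting a packed population from the performance of solitary members. That fails whenever the treatment that improves the individual also changes how it behaves on meeting a neighbour.

Cephalexin can do just that. For reasons not understood, it can make cells bearing the adhesin Antigen 43 aggregate much more strongly while leaving their solo swimming normal. Clumps might hold your red cells near the inlet, and you would discard the idea of sorting by length without having tested it. The direction and size of the bias aren't established, so I can't offer a number. In one dispersed strain, long cells generate weaker or equal collective flow and keep at least as much chemotaxis, but mixtures may differ.

Keep each population, and the mixture, at 0.06 for an hour and look for clumps. If Antigen 43 is responsible, put both colours in a Δflu strain, which lacks it. Check that the deletion leaves untreated cells' chemotaxis and collective motion much as they were, and that treated mutants swim properly and stay apart. Then measure enrichment in that background.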